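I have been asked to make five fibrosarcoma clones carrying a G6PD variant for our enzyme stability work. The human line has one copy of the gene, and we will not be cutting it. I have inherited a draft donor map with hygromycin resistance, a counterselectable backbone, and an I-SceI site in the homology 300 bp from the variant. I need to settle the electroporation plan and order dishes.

My instinct is to linearize the donor, since ends promote integration. But the DNA has to survive delivery first. In these cells, pre-cutting could lose me about two thirds of my colonies and perhaps every targeted one. I will have the cells do the cutting.

First, I must fix the map. At 300 bp, most targeted clones would lose the variant. I will move the site to about 1.2 kb, with homology on both sides, where I can hope that roughly two thirds keep it. I have no basis for going farther.

Second, I will electroporate 10 micrograms of circular donor and about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL.

Third, I need a pilot, because the evidence is limited to one locus and protocol, and extra carrier DNA might explain some of the benefit. I will include pre-cut donor and uncut donor without nuclease, topping both up with empty vector. Each condition gets several densities under selection and about 500 cells without drug for plating efficiency. Integration frequency is resistant colonies/(cells plated × plating efficiency).

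Fourth, I will divide the clones I want by the product of frequency, viable cells per dish, targeted fraction and retention. My provisional assumptions give 5/(0.001 × 100,000 × 0.001 × 2/3), or 75 dishes. The targeted fraction could be several times higher or lower, so that order is only a start. The pre-cut pilot condition gets triple the cells.

Fifth, I will check both junctions by PCR, confirm that the unmodified product has disappeared, and sequence the variant. One junction will not do, since a donor can copy flanking sequence and then land elsewhere.

Finally, correct insertion leaves a duplication. I will counterselect for backbone loss and sequence again, because the variant can leave with the backbone.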